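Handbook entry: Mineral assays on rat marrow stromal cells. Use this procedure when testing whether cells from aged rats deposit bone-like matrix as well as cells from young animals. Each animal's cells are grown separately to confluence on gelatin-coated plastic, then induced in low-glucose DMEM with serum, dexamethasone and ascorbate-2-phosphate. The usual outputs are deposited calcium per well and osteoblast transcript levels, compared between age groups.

1. Leave out the customary 10 mM β-glycerophosphate. Its phosphate release depends on alkaline phosphatase, time in culture and feeding, so age groups could receive different doses. Phosphate itself alters osteoblast transcripts.
2. Combine 0.3 M dibasic and monobasic sodium phosphate, about 4:1, to pH 7.4. Filter-sterilize and dilute 1:100 for a defined 3 mM addition.
3. Pilot doses around 3 mM, including zero as the RNA control. This starting point comes from limited work on human cells, and laboratories disagree, so rat cells need their own titration. Avoid 10 mM, which favors precipitation.
4. Feed twice weekly, testing spent medium to verify stable phosphate.
5. Wash and fix using Tris-buffered saline, because phosphate buffers contaminate the measurement. Extract in 1 M hydrochloric acid for 48 hours at 37 °C, then centrifuge.
6. Quantify calcium with o-cresolphthalein complexone and phosphate with malachite green. Report both and their molar ratio. Reject doses giving ratios far under 1.63, since these suggest nonspecific deposits that staining and infrared spectra may overlook.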